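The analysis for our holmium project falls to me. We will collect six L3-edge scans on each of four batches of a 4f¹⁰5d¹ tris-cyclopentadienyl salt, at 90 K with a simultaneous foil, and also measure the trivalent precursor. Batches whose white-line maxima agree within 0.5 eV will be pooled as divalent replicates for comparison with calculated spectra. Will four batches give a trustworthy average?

Before counting replicates, I should ask what admits a batch to the pool. It is just one numerical window, and a window collects everything that falls inside it, which then inherits the name I expected. On nonreducing blots of leaf extract, nonspecific signal near 50 kDa, probably on Rubisco, gets called a complex of the target because the size fits.

My window is about as wide as the entire difference between the two holmium states, since the 5d electron lowers the white line by only around 0.5 eV. A half-oxidized batch would get in easily. I would overstate the number of intact replicates and test the calculations against a mixture. More batches would not cure that.

So each batch must first qualify by its second derivative. The precursor has a separate minimum near 8073 eV, below its peak near 8076 eV, and reduction abolishes it. I will locate it in our own precursor, add a 1:1 mixture to confirm that we can see it weakened, and hold grid and smoothing constant. Only batches lacking it in both early and late scans, at noise comparable to those references, will count as replicates, and I will label their average "predominantly divalent".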